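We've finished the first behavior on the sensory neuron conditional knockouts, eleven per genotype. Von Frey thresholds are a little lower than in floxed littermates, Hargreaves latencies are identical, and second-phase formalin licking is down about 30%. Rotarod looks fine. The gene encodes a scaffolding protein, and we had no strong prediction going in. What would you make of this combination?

My working interpretation is a modest reduction in tonic or inflammatory pain, with acute sensation largely intact. That would suit a scaffold involved in nociceptor sensitization or transmitter release. I'd trust the von Frey shift least, since small differences often vanish on repetition, though opposite effects are possible if the gene acts in different afferent classes. Even 30% in formalin is near what eleven per group can resolve.

I'd proceed in this order.

1. Replot formalin in five-minute bins, checking sex, litter and test day. A normal first phase supports a sensitization defect, a reduction in both suggests weaker afferent drive, and a late peak suggests a delayed response. If you have video, check that paw shaking hasn't risen as licking fell. Stronger responses to sustained pinch can look like that, though this may not carry over to formalin.
2. Repeat both findings blind in a fresh cohort, using full von Frey force-response curves before formalin. Include Cre-only mice, because floxed littermates don't control for the driver.
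3. Test carrageenan or CFA in separate mice, measuring hypersensitivity and paw thickness. Less hypersensitivity with equal swelling points to a neural effect.
4. Confirm deletion in the DRG, count neuronal subtypes and check skin and spinal innervation. If the anatomy is altered, use adult deletion to separate development from signaling.

If only the formalin effect repeats, pursue sensitization. If both do, add brush and pinprick to see whether the mechanical change involves touch or nociception.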